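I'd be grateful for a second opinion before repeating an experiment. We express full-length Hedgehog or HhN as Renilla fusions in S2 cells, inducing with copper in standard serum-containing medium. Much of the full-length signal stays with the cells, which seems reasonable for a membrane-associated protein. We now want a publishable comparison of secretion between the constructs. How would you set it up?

Add cholesterol to the complete medium for both constructs, beginning before induction and continuing until harvest. Your cells depend on their medium for sterols, and serum may not provide enough for overexpressed Hh to complete its cholesterol-dependent cleavage. Some of that cell-associated signal could therefore be precursor in the endoplasmic reticulum that has never received a cholesterol anchor.

1. Once transfection is over, feed with a water-dispersible cholesterol supplement at 1×, which is 4 µL per mL for a 250× concentrate. Allow five days, and include it whenever you replace the medium. For a short experiment, begin earlier than transfection.

2. Change to fresh medium with 1× cholesterol and 100 µM copper sulfate, and collect medium and cells 36 hours later.

3. Before committing to the full repeat, run that schedule at 0, 0.5×, 1× and 2×. Probe lysates for the signalling domain. Divide the processed band, around 56 kDa, by the sum of that band and the precursor, around 80 kDa, to get f. Settle on the lowest well-tolerated dose beyond which f stops improving.

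4. Divide medium Renilla activity by lysate activity to get R, and coexpress cytoplasmic firefly luciferase as a health check. You will know cholesterol was limiting if it increases cleavage and R for full-length Hh but does not increase R for HhN. Test the carrier alone if possible, because cyclodextrin might affect release independently.

5. Publish f and the dose with every full-length R. You can estimate release relative to mature cellular protein as R/f, provided precursor is equally luminescent and is not released. With f at one half, the correction is about twofold.

In the paper, avoid calling any remaining difference a measure of anchoring. HhN has its own trafficking behaviour, including accumulation in the endoplasmic reticulum and Golgi. If your pilot shows complete processing without supplement, expect little benefit from adding more.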